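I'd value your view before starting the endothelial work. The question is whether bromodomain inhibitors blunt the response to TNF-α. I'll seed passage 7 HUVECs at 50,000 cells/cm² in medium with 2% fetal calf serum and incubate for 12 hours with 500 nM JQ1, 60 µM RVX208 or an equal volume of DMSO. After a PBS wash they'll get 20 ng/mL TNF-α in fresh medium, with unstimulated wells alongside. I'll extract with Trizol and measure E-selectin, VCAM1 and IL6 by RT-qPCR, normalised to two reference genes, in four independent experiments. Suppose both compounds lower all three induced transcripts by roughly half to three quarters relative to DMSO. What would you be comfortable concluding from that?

I first ask whether the treated wells could simply contain sicker cells, since low serum and 60 µM of a compound make that a fair concern. But cell loss alone largely cancels when transcripts are normalised to reference genes. To explain a fall of half to three quarters, toxicity would have to impair much of the surviving monolayer. Twelve hours at these doses is generally tolerated by endothelial cells, and JQ1 is more likely to slow proliferation than to kill them over that time. Intact monolayers and similar RNA yields would be enough to reassure me.

Next I wonder whether the normalisation really cancels, because BET inhibitors affect transcription broadly and could shift the reference genes. Those transcripts would have to rise two- to fourfold to manufacture this result. A modest fall is more plausible, and that would understate the suppression. The raw Ct values at equal RNA input will show any substantial shift.

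The wash also gives me pause, as both compounds bind reversibly and are absent from the TNF-α medium. Some inhibition may wear off during stimulation, but that would shrink the difference from DMSO, and the controls receive the same solvent and wash. It means the result describes pretreatment, whether through retained compound or a lasting change in the cells, and may underestimate the effect of continuous exposure.

I would be comfortable concluding that pretreatment with either JQ1 or RVX208 substantially blunts TNF-α-induced E-selectin, VCAM1 and IL6 mRNA expression in HUVECs under these conditions. Agreement between two chemically distinct inhibitors makes BET bromodomain inhibition the likeliest explanation. I would stop short of assigning it to BRD4 or to one bromodomain, since both compounds bind several BET proteins and RVX208's preference for the second bromodomain is less secure at 60 µM. Effects on protein and leukocyte adhesion would need their own measurements.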